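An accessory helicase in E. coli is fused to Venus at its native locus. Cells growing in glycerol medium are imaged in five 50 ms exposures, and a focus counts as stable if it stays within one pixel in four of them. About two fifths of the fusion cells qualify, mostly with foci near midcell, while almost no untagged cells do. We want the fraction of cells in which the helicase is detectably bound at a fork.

A cell can qualify in two ways. With probability p, it has a detectable specific focus. With probability b, it has a background focus. If these events are independent, a cell lacks foci only when both fail:

1 − f = (1 − p)(1 − b).

Here f is the observed fraction, so p = (f − b)/(1 − b).

Everything now depends on b. Using untagged cells sets it near zero, but omits spots made by free Venus, which can appear stable and fork-like in about 30% of cells. If b were 0.30, an f of 0.40 would imply p of only about 0.14. If b were 0.40, nothing would remain. Laboratories disagree about this background, so measure yours by deleting the helicase coding sequence and leaving Venus under identical expression signals. Repeat independently, because a few points of difference can be scatter.

The algebra does not identify what is bound. Attribute p to replication only if the excess disappears in non-replicating cells. Finally, image replisome subunits of known stoichiometry, since p near zero means only that binding was undetected at the limit they establish.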